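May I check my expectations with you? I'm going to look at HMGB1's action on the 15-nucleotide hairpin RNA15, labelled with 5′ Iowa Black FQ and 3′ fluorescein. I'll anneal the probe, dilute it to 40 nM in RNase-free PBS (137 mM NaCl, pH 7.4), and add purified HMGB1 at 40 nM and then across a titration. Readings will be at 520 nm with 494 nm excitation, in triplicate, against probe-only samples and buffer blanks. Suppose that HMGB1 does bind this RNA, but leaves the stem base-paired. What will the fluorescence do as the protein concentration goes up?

I start with what sets the brightness. A paired stem holds fluorescein within roughly one or two nanometres of the quencher, where both contact quenching and energy transfer are efficient. A large increase needs the ends to separate, and binding that preserves the stem doesn't provide that.

Does subtracting probe alone really cancel everything else? The dye in a complex has a different environment, and HMGB1 could disturb its contact with the quencher or neighbouring bases. However, energy transfer remains efficient over several nanometres, farther than short linkers should let these labels move. I could see a modest change in the residual signal, in either direction, but nothing approaching an opened hairpin.

The protein also brings its storage buffer, in increasing amounts, and a buffer blank contains no protein to scatter light. Fluorescein is sensitive to pH, but small additions to PBS should barely shift it, and soluble HMGB1 at these concentrations should contribute little at 520 nm. With matched storage buffer, I expect those differences to be minor.

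The other thing that only the protein wells could receive is a trace of RNase, which RNase-free PBS wouldn't prevent. Cleaving even a few percent of a well-quenched probe could give a visible rise. Still, I have no particular reason to think this purified protein is contaminated, and cleavage would tend to reveal itself by continuing with time, whereas binding should settle quickly.

So I expect the fluorescence to stay low and essentially flat, close to the probe-only value at 40 nM HMGB1 and across the titration, even as the RNA becomes bound. A fully digested probe sample would show the scale against which to judge small shifts. The flat trace would mean that the stem stays closed, and I would use a gel shift or anisotropy with a quencher-free probe to see the binding itself.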